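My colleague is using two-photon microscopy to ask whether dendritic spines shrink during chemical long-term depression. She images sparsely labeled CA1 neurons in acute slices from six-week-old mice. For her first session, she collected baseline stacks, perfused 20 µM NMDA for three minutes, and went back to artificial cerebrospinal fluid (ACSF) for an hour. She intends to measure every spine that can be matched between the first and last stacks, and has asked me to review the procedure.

Stop the NMDA exposure by switching directly to 100 µM APV, an NMDA receptor antagonist, for five minutes before returning to ACSF. With rinsing alone, some neurons in such slices depolarize permanently, probably because agonist left in the tissue keeps driving receptors whose magnesium block has been relieved. That risk is the same under a microscope. Injury could pass for spine plasticity, while omitting damaged dendrites could favor resistant cells.

She should prime a separate APV line and match its delay to the NMDA line, so that blockade begins as the three minutes end. This timing permits depression, whereas APV throughout induction prevents it. All her ACSF should contain 1.3 mM magnesium and 1 mM ascorbate, and control slices should receive the APV step alone with identical imaging.

The evidence for better cell health is qualitative, and the ingredients' separate benefits are unknown. Because her images do not report voltage, she should patch a few pilot cells and confirm that they repolarize and that their evoked currents remain depressed.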